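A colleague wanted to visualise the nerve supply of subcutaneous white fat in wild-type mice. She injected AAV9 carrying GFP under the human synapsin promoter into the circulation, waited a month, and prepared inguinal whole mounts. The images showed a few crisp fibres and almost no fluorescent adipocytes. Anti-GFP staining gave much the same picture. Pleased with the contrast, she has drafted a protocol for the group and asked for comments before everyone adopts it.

I would hold this protocol back, because the promoter may have removed most of the axons along with the background. In this depot, systemic AAV9-hSyn1 tends to label a small subset lacking both tyrosine hydroxylase (TH) and CGRP, even though most of the nerves make synapsin. The unchanged antibody picture offers no reassurance, as amplification does not reveal the missing fibres.

The main revision is to use EF1α. It covers both classes and produces less non-neuronal fluorescence than CAG. She should deliver 1e12 vector genomes of AAV9-EF1α-GFP retro-orbitally, harvest at four weeks, and include saline controls. Axons can then be identified by TH and CGRP counterstaining and measured where no fluorescent cell overlaps them. Anyone needing a single population should add Cre dependence and a driver line.

Support for this ranking is modest and other groups' findings are inconsistent. She should test it by scoring, for both vectors, the GFP-positive share of each class in bundles, beside vessels and among adipocytes. Coverage should outrank contrast in her decision.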